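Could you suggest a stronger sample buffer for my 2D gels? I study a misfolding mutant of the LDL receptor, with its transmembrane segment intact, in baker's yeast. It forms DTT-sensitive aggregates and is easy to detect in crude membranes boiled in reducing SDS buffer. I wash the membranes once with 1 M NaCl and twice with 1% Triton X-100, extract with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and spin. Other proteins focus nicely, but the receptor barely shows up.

It is tempting to screen harsher buffers, but I would keep yours and drop the Triton. That wash can drive anchored, disulfide-linked aggregates into bigger particles that your buffer cannot dissolve, even when it would have dissolved the original ones.

Start again with fresh cells and no detergent in the lysis buffer. After a 5-minute spin at 800 × g, sediment the membranes at 16,000 × g for 45 minutes at 4°C. Keep the salt wash only if you need peripheral proteins removed, and follow it with a plain buffer rinse. Add your complete sample buffer directly, at 0.5 mL per gram of cells, and allow an hour of mixing at room temperature. Repeat the 45-minute spin at 20°C and focus the supernatant with 0.5% ampholytes.

This explanation rests on few proteins, so confirm it with Triton-washed and unwashed aliquots. Boil each final pellet in 4% SDS with DTT and blot it against the same proportion of its supernatant. If the wash is responsible, omitting it will move the receptor into the supernatant. Your existing pellets can still be used for reducing SDS-PAGE.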